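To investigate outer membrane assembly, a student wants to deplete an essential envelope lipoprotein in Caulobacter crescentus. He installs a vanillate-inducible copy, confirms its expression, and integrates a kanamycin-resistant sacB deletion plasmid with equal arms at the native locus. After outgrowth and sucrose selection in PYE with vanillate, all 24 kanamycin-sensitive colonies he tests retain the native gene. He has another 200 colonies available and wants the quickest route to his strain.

**1. Should he test the other 200 colonies?**

He should try another construction medium first. At deletion frequency f, the chance of missing in n independent colonies is (1 − f)^n. Setting this to 0.05 for n = 24 gives an upper limit near 12%, well short of the expected half. The true yield could be almost zero. Depletion strains for another envelope protein, OpgH, can fail to be built in PYE but can be made in M2G, even though they subsequently thrive in PYE with inducer.

**2. How should he repeat the construction?**

He should run M2G and PYE in parallel at 30°C, as follows.

- Make M2G with 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. For plates, autoclave agar in water (1.5% final) and cool it before adding these components.
- Keep each branch in its own medium with 0.5 mM vanillate during recovery, kanamycin selection, outgrowth, sucrose counterselection and patching, since any stage could be the sensitive one.
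- Give M2G plates three to five days, judging by colony size.
- Genotype about 24 sucrose-resistant, kanamycin-sensitive colonies per branch with primers outside the arms. If neither branch yields a deletion, reexamine complementation.
- Check positive clones by spot dilution and microscopy, comparing washed cells with and without vanillate.
- If only M2G works, return to it with inducer whenever another construct is added.

**3. What would success in M2G alone establish?**

It would identify a usable construction medium for this mutant. It would not prove that the low osmolarity of PYE was responsible, because nutrients and growth rate also differ. Nor would it validate salted PYE or make the inducer dispensable. The OpgH evidence is qualitative and may not extend to this lipoprotein, which is why he runs both media.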